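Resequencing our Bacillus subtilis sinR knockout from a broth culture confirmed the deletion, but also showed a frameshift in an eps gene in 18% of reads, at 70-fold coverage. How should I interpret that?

Most likely, a spontaneous suppressor is spreading through your culture. Losing SinR derepresses the eps and tapA operons, so cells make costly matrix and clump. An eps mutant escapes much of that cost and stays dispersed, so broth growth and pipetting both favor it. Your 18% is about 13 reads, consistent with roughly 10 to 30% of the sampled cells.

The main alternative is a sequencing or alignment artifact, particularly in a homopolymer with nanopore data. I'd proceed in this order:

1. Inspect the reads in IGV. A real variant should appear on both strands, at varied read positions and with good mapping quality. The same indel in the parent or unrelated samples points to an artifact.
2. Streak the freezer stock and, if available, dilution plate the sequenced culture. Score about 100 colonies on LB, or on MSgg or LBGM after two to three days at 30°C for clearer morphology. Expect sinR colonies to be rough and wrinkled, and eps suppressors flatter and smoother.
3. Sanger sequence the site from about three colonies of each type. A frameshift confined to smooth colonies settles it. If all look alike, test about 20, since a bulk trace can miss a minority allele.
4. If the stock is mixed, restreak a rough colony twice, verify the deletion and intact eps site, and freeze it with minimal further growth. If you cannot recover one, return to an earlier stock or rebuild the knockout, keeping two or three independent isolates.

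Morphology is most informative in an NCIB 3610 background. Domesticated 168 makes weaker biofilms, so rely more on sequencing there.

The knockout itself is still valid, but repeat any quantitative matrix or biofilm measurements made from that culture. Suppressors will keep arising, so start each experiment from a fresh rough colony, keep broth growth short and avoid serial passage. A normally clumpy culture turning evenly turbid is a useful early warning.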